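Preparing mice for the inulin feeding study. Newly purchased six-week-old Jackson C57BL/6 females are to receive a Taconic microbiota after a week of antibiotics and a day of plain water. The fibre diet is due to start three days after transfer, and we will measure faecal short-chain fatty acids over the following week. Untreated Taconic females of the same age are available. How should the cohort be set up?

Routine gavage would restore bacterial load overnight but leave the community incomplete when feeding starts, since donor-like stool takes about a week.

1. Pilot your transfer direction for four weeks, sequencing stool against both colonies. Gavage can fail one way, and co-housing is no assured cure.
2. Cage each recipient with one donor, using autoclaved supplies. Stool becomes Taconic-like in a day.
3. Keep pairs together throughout feeding, because persistence after separation isn't established.
4. If you must gavage, delay inulin at least a week and start once sequencing verifies composition.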